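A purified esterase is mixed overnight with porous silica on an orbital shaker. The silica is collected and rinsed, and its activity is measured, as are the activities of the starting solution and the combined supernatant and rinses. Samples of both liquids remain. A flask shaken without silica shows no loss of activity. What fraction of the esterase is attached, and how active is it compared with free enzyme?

Start with P₀ milligrams of enzyme at specific activity a₀, so that A₀ = P₀a₀. After shaking, P₁ milligrams remain unbound at specific activity a₁, so that A₁ = P₁a₁. Subtraction gives:

A₀ − A₁ = (P₀ − P₁)a₀ + P₁(a₀ − a₁).

Only the first term represents attachment. The second is activity lost by enzyme that is still dissolved. Agitation with silica can cause such a loss, so the silica-free flask cannot show that this term is zero.

When little binds, the second term can rival the first. Treating their sum as attachment then doubles the yield and halves the effectiveness. How often this happens is not well established, so test whether A₁/P₁ falls below A₀/P₀ by more than replicate error.

To isolate the first term, measure protein in both liquids against buffer shaken with silica. With A_obs as the rinsed silica's activity under the same assay conditions, it follows that:

**Yield = (P₀ − P₁)/P₀**

**Effectiveness = A_obs/[(P₀ − P₁)a₀]**

Both expressions assume nearly pure enzyme and no precipitation.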